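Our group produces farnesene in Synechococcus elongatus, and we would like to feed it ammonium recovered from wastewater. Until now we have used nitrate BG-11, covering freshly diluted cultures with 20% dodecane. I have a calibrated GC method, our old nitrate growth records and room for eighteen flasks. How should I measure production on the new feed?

Your old records show how the cells tolerate dodecane on nitrate only. In Cyanothece, the same solvent can be almost harmless on nitrate yet hold back thin cultures on urea. Whether that extends to your organism on ammonium is unknown, but copying your routine could make solvent injury look like a poor feed.

Split the eighteen flasks between the two media at equal nitrogen. Within each, assign triplicates to dodecane at inoculation, dodecane after 72 hours and no dodecane. Follow OD750 and express each overlaid culture's growth as a fraction of its uncovered counterpart's. Weak growth without solvent points to the feed, while a low fraction points to the overlay.

If the cells prove sensitive, letting them establish first is likely to pay, since the farnesene missed from a sparse culture is probably small beside the output lost through slow growth. Should inhibition remain, try a longer wait or heavier inoculum. Judge by all the farnesene recovered per litre of culture, including earlier samples, because per-cell figures can conceal missing biomass.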